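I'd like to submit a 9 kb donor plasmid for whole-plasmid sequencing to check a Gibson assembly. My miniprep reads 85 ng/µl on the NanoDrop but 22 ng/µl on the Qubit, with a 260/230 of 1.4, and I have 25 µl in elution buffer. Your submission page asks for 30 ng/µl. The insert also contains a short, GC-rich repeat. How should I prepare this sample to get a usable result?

I'd make a fresh, more concentrated miniprep if you still have the clone. Go by the Qubit, which puts this sample below the 30 ng/µl requirement. The NanoDrop also counts RNA and free nucleotides, the likeliest explanation for a fourfold gap, and the low 260/230 suggests some salt or guanidine carryover.

Grow 5 ml overnight, or 10 ml with doubled lysis and neutralisation volumes for a low-copy backbone. Growth at 30°C helps preserve repeats. Check that the resuspension buffer contains reasonably fresh RNase A, include the optional wash, repeat the ethanol wash and spin the column dry for two minutes. Elute in 30 µl of 10 mM Tris, pH 8.5, warmed to about 60°C. Aim for at least 30 ng/µl by Qubit, a 260/280 of 1.8 to 1.9 and a 260/230 near 2.

If you need to submit today, you have about 550 ng, which is just enough to clean and concentrate. Add an equal volume of SPRI beads, wash twice with 80% ethanol, dry briefly and elute in 12 µl for ten minutes at 37°C. Recovering 70% to 80% would give 32 to 37 ng/µl, but check the minimum submission volume first and allow 1 µl for another Qubit reading. Avoid evaporating it down, which concentrates the salts too. If this is your only copy, save a little for retransformation.

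With a fresh prep, cut about 100 ng with a single cutter and look for one 9 kb band. Submit the plasmid uncut, mention the repeat, and send a second clone if you can, in case the first has an assembly error.

A short GC-rich repeat usually needs no special preparation for nanopore sequencing. When the result arrives, check the Gibson junctions and look at the raw reads across the repeat, because the consensus can hide a minority with deletions. A single-base difference in a homopolymer may be a sequencing error, so confirm any that matter by Sanger with a GC-rich protocol.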